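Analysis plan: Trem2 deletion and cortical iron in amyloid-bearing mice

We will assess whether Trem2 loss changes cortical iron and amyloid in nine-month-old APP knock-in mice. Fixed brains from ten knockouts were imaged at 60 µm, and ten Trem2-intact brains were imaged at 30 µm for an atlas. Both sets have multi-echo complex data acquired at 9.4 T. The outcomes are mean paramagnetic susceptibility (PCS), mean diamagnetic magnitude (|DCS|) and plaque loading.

Every knockout was imaged with voxels twice as wide as those of the controls. In DECOMPOSE-QSM, that alone can increase cortical PCS while decreasing |DCS|, imitating an iron-rich genotype. A statistical covariate cannot separate two factors that coincide completely, so the primary comparison will use 60 µm data throughout.

After complex denoising and selection of echoes within 3–15 ms, control k-space will be cropped to 45, 60 and 90 µm at its original field of view. Unwrapping, background removal, per-echo inversion and decomposition will be repeated with constant physical kernel dimensions, because binning final maps omits reconstruction effects.

We will report net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) by voxel size in matched cortex, excluding vessels and artifacts. These curves will establish our own bias, as existing evidence is too sparse to supply a correction.

Loading will be DCS-detected plaque volume divided by cortical volume, and plaque means will be tabulated separately from regional means. Manual labels will check detection, and biological interpretation will require amyloid and ferritin staining.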